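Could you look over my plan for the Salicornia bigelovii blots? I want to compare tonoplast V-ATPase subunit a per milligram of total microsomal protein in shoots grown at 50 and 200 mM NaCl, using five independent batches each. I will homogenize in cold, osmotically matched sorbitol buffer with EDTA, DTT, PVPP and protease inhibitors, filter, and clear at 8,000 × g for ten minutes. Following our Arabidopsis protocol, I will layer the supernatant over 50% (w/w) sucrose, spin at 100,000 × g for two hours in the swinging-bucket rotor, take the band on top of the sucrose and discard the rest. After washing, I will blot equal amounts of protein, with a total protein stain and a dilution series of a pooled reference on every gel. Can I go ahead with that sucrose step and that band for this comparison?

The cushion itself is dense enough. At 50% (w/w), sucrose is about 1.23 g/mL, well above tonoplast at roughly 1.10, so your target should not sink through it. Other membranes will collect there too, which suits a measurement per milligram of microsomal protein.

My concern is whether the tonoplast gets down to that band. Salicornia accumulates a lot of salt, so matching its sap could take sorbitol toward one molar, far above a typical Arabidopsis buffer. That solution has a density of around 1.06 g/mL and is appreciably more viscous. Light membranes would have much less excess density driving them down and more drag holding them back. Is that enough to keep them out of the band? It would be if the buffer were about as dense as the vesicles, or if the spin were brief. Here even molar sorbitol remains clearly lighter than tonoplast, and two hours at 100,000 × g is at least twice the time commonly used to pellet microsomes. The vesicles should therefore reach the interface in both treatments and stop there.

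A difference in membrane density between species or salinities would matter if you were using a light sucrose step to separate tonoplast from other membranes. Your cushion holds essentially all the microsomes together, so such a shift should not change what you collect. Subunit a belongs to the integral membrane sector of the pump and should stay with the vesicles through washing, while the total protein stain and pooled dilution series cover loading and linearity.

Yes, go ahead with the 50% sucrose step and take the band on top as planned. It is the right fraction for comparing subunit a per milligram of total microsomal protein.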